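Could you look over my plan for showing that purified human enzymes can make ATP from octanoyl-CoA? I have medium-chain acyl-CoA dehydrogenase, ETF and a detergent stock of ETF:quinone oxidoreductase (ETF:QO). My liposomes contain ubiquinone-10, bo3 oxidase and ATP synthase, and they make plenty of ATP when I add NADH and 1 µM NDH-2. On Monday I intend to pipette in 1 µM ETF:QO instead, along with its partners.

Put ETF:QO in while you build the vesicles. Add it to cholate-treated liposomes after ATP synthase and bo3 oxidase, then remove the detergent by desalting and pellet them. Pipetted onto finished vesicles, ETF:QO transfers electrons but can impair ATP synthesis from about 0.5 µM, probably by letting protons leak. Your success with NDH-2 does not predict how another protein will behave. That threshold rests on limited evidence with bacterial enzyme, so check your human preparation: vesicles built with and without it should make similar amounts of ATP from NADH and NDH-2.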